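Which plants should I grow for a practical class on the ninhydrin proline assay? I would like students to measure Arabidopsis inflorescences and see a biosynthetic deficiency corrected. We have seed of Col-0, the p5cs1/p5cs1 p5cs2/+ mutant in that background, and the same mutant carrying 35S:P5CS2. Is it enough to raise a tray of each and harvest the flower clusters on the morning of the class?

Those genotypes will do, but add salt watering. Despite its constitutive promoter, 35S:P5CS2 leaves this mutant's inflorescences low in proline on plain water, so your students would still see a deficiency. Mild salt lifts the level to about that of unstressed wild type, although the pollen defects remain.

Apply 100 mM NaCl twice weekly from the start of flowering until the class. Include the wild-type and untransformed mutant trays, so students can separate the salt's contribution from the transgene's. Sow all three and put the treatment on the watering rota.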